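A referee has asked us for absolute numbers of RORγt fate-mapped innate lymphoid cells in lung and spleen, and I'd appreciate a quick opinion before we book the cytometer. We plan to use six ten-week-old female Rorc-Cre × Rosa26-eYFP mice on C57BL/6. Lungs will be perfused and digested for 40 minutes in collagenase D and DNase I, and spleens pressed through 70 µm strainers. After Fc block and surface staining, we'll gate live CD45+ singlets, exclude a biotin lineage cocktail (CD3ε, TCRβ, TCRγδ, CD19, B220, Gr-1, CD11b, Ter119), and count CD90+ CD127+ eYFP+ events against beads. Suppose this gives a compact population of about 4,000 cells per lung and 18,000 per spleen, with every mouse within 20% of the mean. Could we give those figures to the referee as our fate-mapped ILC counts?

The lung is digested and the spleen is not, so epitope loss or unequal extraction could distort the comparison. Collagenase D is relatively gentle on surface markers, however, and incomplete extraction is an accepted limitation when counts are described as cells recovered. Perfusion reduces blood contamination, while the viability, singlet and myeloid gates remove most autofluorescent events. None of these undermines the plan.

The more serious issue is what eYFP distinguishes. Rorc-Cre is active in double-positive thymocytes, so essentially all αβ T cells are permanently labelled, and many also express CD90 and CD127. Only the lineage channel separates them from the intended population. Its three T cell antibodies appear to offer independent protection, but all recognise the same surface receptor complex, so a cell that has downregulated that complex can evade them together. Assuming a typical 20 million T cells per spleen, leakage of just 0.09% would supply 18,000 events.

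That does not show that contamination is occurring, and the proposed counts are not implausible for ILCs. However, escaped T cells could also form a compact cluster, and identically processed mice could agree within 20% because they share the same error. A reporter-negative control would not help, since the contaminants would be truly eYFP positive.

The figures should therefore not be submitted as ILC counts on this gate alone. Before the main run, stain pilot lung and spleen samples for intracellular CD3ε in its own channel, using a formaldehyde fixation that preserves eYFP and the samples' own T cells as the positive reference. If few gated cells stain at T cell levels, the planned counts can stand as fate-mapped ILCs recovered per organ. Otherwise, carry that exclusion into all six mice. Confidence that this check is worthwhile is high, although the contamination may prove small.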